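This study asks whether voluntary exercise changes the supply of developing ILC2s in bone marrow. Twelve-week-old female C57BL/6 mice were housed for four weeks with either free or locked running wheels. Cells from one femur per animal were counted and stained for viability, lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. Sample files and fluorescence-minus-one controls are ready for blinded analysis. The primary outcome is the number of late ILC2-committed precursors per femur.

We will count live singlets that are Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, scale their frequency to femur cellularity, and compare groups. No α4β7 gate will be applied, because expression wanes as IL17RB emerges and the conventional positive gate would miss many targets. IL18Rα⁺ cells are retained because this receptor outlasts commitment, fading only after ST2 is acquired.

Since support for this staging is limited, we will verify in both groups that targets carry less α4β7 than PD-1⁺ IL17RB⁻ progenitors. Commitment will be reported as inferred from phenotype.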